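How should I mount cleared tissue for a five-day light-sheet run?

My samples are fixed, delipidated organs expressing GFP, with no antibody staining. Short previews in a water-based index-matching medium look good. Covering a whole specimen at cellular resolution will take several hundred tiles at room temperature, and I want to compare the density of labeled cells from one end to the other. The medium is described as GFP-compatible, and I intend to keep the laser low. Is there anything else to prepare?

Yes. Put 1% (w/w) EDTP in the matching solution, the mounting gel and the chamber. It is sold as Quadrol and is a different compound from EDTA.

Even in a compatible medium, GFP bleaches when illuminated and fades while it waits at room temperature. Turning down the laser helps only with the first loss. By day five, faint cells may fall below your threshold, so the end scanned last seems to have fewer of them. EDTP makes GFP brighter, slows bleaching modestly and reduces fading over days.

1. Mix, per 100 g, 25 g urea, 22.5 g sucrose, 22.5 g antipyrine, 10 g triethanolamine, 1 g EDTP and 19 g water. Alternatively, try 1 g EDTP in 99 g of your own medium. Resist adding extra, since high doses can change tissue size.
2. Measure the refractive index and pH.
3. Soak the tissue in darkness at 25 °C until transparent, with fresh solution daily. Thin slices brighten within about an hour. A day is an untested starting guess for millimeter slabs, and organs may take longer.
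4. If you embed, make 2% agarose in that solution and set it at 4 °C.
5. Fill the chamber with the same solution, because a plain bath would wash the additive out.

The support for multiday protection is largely qualitative, so rehearse first on neighboring slices with and without EDTP, using your real exposure schedule. Add a pH-matched control, since EDTP is alkaline and GFP responds to pH. Take baselines after equilibration, then divide final by initial background-subtracted intensity. Regions viewed only at the start and finish will separate storage loss from bleaching. Measure slice dimensions too. Histodenz media, SDS-cleared tissue and other fluorophores each need their own pilot.

Protection is partial, so keep that laser low, and reimage your first tile at the end before trusting any gradient.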